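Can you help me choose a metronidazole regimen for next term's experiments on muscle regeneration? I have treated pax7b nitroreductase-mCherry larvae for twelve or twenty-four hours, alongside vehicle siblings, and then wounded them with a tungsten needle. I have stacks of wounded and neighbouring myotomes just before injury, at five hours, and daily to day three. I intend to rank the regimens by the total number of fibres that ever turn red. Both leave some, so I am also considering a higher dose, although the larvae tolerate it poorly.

Hold off on the higher dose until you have sorted those fibres by history. After ablation, wounding can make existing fibres briefly red, probably because they take in mCherry freed from dying cells. No precursor need ever have fused with them. Your total would count this as failed ablation and could lead you to reject a regimen that works.

1. Confirm that the imaging settings were constant, and match fibres in 3D across sessions in wounded and neighbouring myotomes from all groups.
2. Put aside every fibre that was red before injury.
3. Identify fibres that are newly red at five hours, occur only at wounds in treated larvae, and subsequently fade. Remove them as probable uptake. Clean vehicle and unwounded controls do not validate these fibres, since the effect requires both cell killing and injury.
4. Use the vehicle larvae to establish when lasting new label appears. Expect about one to two days, or later for large wounds. Count only fibres with this history as candidate repair.
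5. Resolve doubtful cases in a repeat with frames about every ten minutes. Look for a mononucleate cell joining a fibre as its label spreads.
6. Count intact mononucleate precursors relative to vehicle, leaving out fast-moving cells full of debris, which are phagocytes. Check an independent reporter too. Cells that lack the transgene's expression survive unlabelled, and more drug will not target them.
7. Report both the excluded fibres and the excluded phagocytes for each regimen.

Choose the mildest regimen that strongly depletes precursors and greatly reduces lasting new fibres at two days. Apparently normal healing of a small wound does not mean that it failed.

Uptake has not been demonstrated directly, and the size of the bias is unknown, so compare your ranking with and without the transient fibres. Investigate persistent label or label in uninjured fibres separately, because uptake does not readily explain either.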